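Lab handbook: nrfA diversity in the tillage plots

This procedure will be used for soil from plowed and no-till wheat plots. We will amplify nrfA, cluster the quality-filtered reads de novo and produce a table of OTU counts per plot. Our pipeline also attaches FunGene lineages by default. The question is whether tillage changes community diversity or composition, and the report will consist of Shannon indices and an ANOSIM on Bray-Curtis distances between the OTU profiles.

1. Check whether any result needs a name. Plain FunGene lineages leave many abundant, treatment-responsive soil nrfA OTUs at Bacteria, which calls for clade-labeled references when you must identify them. This report uses only de novo OTU counts, so the database cannot alter it.
2. Retain OTUs regardless of their labels, because unnamed ones still belong to the community.
3. Subsample to equal depth, since sequencing effort affects both measures.
4. Calculate Shannon indices and run ANOSIM with plots as replicates, as they are the treated units. Leave the default database in place.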